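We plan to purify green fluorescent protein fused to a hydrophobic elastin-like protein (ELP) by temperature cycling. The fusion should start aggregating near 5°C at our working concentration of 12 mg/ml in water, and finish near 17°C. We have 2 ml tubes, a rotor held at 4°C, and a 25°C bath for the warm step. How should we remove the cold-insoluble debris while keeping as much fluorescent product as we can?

Best answer: Most people would ask whether cycling will cook the fluorescent partner, but it tolerates 25°C comfortably.

I would look instead at the single degree separating your clearing step from the onset of aggregation. Near the edge of a gradual transition, a liquid can look clear while carrying early aggregates. The longer it is centrifuged, the more product can be lost, probably because more of these particles settle out, perhaps helped by the sample warming.

In your tubes, that would send good fusion into the debris pellet, and you might blame the poor yield on misfolding. For a fusion this is only a suspicion, since an attached protein can change how the aggregates behave.

The limited evidence from a hydrophobic ELP at its onset is that most stays in the supernatant, with losses at 17,000 g rising from roughly a sixth after 2 minutes to a third after 30. So spin matched aliquots for 2, 5, 10 and 30 minutes, and take their temperatures afterwards. Measure the fusion band in each pellet and supernatant, correct for volume and dilution, and divide the pellet amount by the total. If the suspicion holds, that fraction should climb with time. Adopt the shortest spin that clears the debris. Do this before considering urea, because 4 M can lift an ELP's transition above 50°C, far beyond your bath.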